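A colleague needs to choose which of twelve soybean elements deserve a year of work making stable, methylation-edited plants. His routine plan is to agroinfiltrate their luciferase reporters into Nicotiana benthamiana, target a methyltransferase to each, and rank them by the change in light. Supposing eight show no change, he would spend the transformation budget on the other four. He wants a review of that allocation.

A leaf reporter that shows no noticeable gain with a methyltransferase can still dim markedly when demethylated. That is known in Nicotiana benthamiana for one methylation-activated element, so he should regard all twelve starting states as unknown. His ranking could discard good editing targets. He should run the demethylating fusion dCas9-TET1cd alongside the methyltransferase, testing a central guide and both end guides individually against dead-enzyme controls. Hold the allocation until those images are in, then shortlist elements that respond specifically to either enzyme.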